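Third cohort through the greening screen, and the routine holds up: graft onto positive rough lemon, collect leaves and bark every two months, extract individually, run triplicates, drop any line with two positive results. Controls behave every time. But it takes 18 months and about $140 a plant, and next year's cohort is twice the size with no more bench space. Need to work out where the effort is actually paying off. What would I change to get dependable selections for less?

I'd stop routine bark sampling and cull on leaves. Bark on an infected stock can test positive even in resistant scions, probably from imported bacteria, dead or alive, so your rule may be discarding good lines. Retest any dropped on bark alone.

Then cull sooner and test less often, since only shorter stays or fewer plants will free the bench. Replay the three cohorts' leaf records to find the cheapest schedule that picks the same lines as the full leaf series, designing it on two and checking it on the third.

- Find when each susceptible line first had positive leaves. If most show by month 6 or 8, run two staggered batches. Doubling throughput needs an average stay of nine months or less.
- If a clear first leaf positive nearly always predicts a second, confirm with a fresh sample immediately and cull.
- Try months 4, 8, 12 and 18, cutting nine samplings to four.
- Single wells with a plant internal control should do, with repeats for late or doubtful Cts. Replicate plants tell you more than replicate wells.

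Keep the controls, confirmation that each stock is infected, and the full 18 months for finalists, because those protect against selecting escapes. Index finalists' budwood on healthy sweet orange as space allows, then cut back to 5 cm above the union and test new leaves after 30 days. If failures come too late to free space, start with half as many plants per line and fully replicate only the survivors, accepting a later finish for those.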